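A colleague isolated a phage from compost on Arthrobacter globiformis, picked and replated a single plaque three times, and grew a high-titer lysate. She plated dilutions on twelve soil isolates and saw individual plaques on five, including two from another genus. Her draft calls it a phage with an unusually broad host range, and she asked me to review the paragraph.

Those five hosts belong to her lysate for now. Two unrelated phages can survive three plaque pickings together, and their combined hosts would look like one broad range. She should sequence that same lysate, assemble it de novo, inspect every well-covered contig, and measure many particles by electron microscopy. If two genomes and two clearly different tail lengths appear, the longer tape measure gene provisionally goes with the longer tail. Genome-specific PCR on plaques then shows which phage grew on each isolate. Meanwhile, the draft should say that purity was not independently confirmed.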